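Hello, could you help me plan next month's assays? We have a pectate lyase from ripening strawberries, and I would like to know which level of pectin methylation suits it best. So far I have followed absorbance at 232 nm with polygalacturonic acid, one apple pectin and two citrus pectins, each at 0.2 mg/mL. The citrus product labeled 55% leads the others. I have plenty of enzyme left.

Start by sizing your substrates on a size-exclusion column, since chain length sometimes predicts lyase activity better than methylation and could explain your leader. Then obtain three comparably long pectins with measured methylation near 0, 55 and 80%.

Spend your spare enzyme on titrating each from 0.01 to 2 mg/mL. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km. Methylation often acts mainly on Km, so a lead at 0.2 mg/mL may close or reverse with more substrate. Name an optimum only if these matched curves support it, and specify the concentration.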